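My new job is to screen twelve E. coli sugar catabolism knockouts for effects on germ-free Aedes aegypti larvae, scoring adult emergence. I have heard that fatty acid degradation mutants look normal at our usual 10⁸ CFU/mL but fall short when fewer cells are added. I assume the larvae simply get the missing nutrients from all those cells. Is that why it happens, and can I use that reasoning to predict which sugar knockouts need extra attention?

I should run an apparently normal knockout and its parent at both 10³ and 10⁸ CFU/mL, instead of predicting from a mechanism. The effect itself is solid: fatty acid degradation mutants give fewer adults from the small inoculum, even when they multiply and colonise normally. My explanation is less secure. Metabolites from the added cells are the best candidate, but mutants growing up from low numbers could instead accumulate something harmful. Nor does it follow that sugar pathways behave alike.

I will keep food equal, include uninoculated wells, plate the inocula and score single larvae daily for 14 days. If the parent fails at 10³, I will raise the dose until it just works reliably. Counts from water and fourth instars will reveal poor growth or colonisation, and complementation will check any hit.

A deficit confined to the low dose, with normal counts, will put that dose into the whole screen. Either way, I will call no knockout harmless until its low-dose confidence interval also excludes a meaningful drop in emergence.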